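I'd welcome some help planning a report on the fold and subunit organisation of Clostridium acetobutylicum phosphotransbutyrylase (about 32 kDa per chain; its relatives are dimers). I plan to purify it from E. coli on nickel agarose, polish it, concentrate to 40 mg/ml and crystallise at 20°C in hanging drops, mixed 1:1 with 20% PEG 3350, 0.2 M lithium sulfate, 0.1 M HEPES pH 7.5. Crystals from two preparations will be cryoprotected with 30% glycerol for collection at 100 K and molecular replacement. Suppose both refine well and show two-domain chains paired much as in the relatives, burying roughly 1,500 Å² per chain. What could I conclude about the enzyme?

Consider what a chain experiences. It folds and finds its partner in E. coli, stays folded through purification, and then sits at near-neutral pH while PEG gradually crowds it. Glycerol and cooling arrive once the lattice holds it. They might shift the domains slightly, but are very unlikely to rebuild the fold or pairing.

The main concern is crowding. The drop starts at about 0.6 mM chains, enough for weak contacts to make separate dimers look like a larger assembly. That would matter if you claimed one from packing alone, but it hardly explains your pair. Burying 1,500 Å² per chain is well beyond a typical lattice contact, and chance packing would not reproduce the relatives' interface. Conversely, a real dimer can be part of something larger, so inspect the symmetry mates too.

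You could conclude that the enzyme has its family's two-domain fold and forms the conserved dimer, which is very likely its basic structural unit in solution. Report that with confidence, treating the exact domain opening as one captured conformation. To state the full solution stoichiometry as well, use size-exclusion chromatography with light scattering: about 64 kDa plus tags would mean free dimers, and a multiple would mean that these dimers associate further.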